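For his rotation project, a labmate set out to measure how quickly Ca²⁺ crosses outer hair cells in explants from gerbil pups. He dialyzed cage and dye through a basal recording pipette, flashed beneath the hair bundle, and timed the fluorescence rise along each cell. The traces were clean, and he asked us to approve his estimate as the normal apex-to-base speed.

His estimate could be about threefold too low. The cage chelates Ca²⁺, and its constant renewal from the pipette probably suppresses signals heading that way. Although that mechanism is inferred, he can check the estimate by repeating the measurement without patching. He should bathe explants in 20 µM each of NP-EGTA AM and Fluo-4 AM, in DMEM with 250 µM sulfinpyrazone, for 40 minutes at 37°C. After rinsing, he should flash intact cells and report the slope of distance against half-rise time. Removing the pipette justifies giving up known concentrations.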